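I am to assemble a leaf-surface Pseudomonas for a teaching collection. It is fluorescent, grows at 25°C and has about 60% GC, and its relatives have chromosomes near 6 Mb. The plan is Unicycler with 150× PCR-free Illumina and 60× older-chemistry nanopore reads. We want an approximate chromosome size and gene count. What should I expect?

Nanopore errors come to mind first, but deep Illumina data will supply accurate bases.

I do notice that a total will depend on one initial sampling of diverse sequences. If some are consistently passed over, totals shrink, as when a primer-site variant hides one gene copy from a PCR count. Unicycler can similarly lose whole clusters that its short-read graph lacks, probably through library bias. Reports are mixed, which is why genomes of extreme composition merit checking against a separate long-read assembly.

But those large losses go with extreme GC, and this organism sits at 60%, where hybrid and long-read assemblies agree well in size. Missing a small element wouldn't move an approximate total either.

I expect a nearly complete chromosome, probably around 6 Mb, with roughly one gene per kilobase. I'll run Unicycler as planned, annotate the output and report both figures.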